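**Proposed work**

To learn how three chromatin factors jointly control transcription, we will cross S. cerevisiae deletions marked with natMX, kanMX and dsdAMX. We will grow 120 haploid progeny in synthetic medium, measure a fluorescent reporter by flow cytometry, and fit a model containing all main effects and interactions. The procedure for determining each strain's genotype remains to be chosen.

**Comments**

The model will treat its predictors as known exactly. When one is recorded with random error, the damage spreads to every term containing it, and those coefficients drift towards zero.

If genotypes come from selective growth, the exposed predictor is the dsdAMX deletion, which appears in four of your seven terms. Symmetric miscalls of 10–20% would shrink them by roughly 20–40%, making that factor seem more independent of the others than it is.

Such rates are possible on D-serine even when antibiotic markers score cleanly. They rest on little evidence and lack an explanation, so measure your own. Control strains and segregation ratios cannot do that for you.

Please specify colony PCR at this locus for all 120 cytometry stocks, whether positive or negative on D-serine. A shared flanking primer should give different product sizes with a cassette primer and a native-gene primer. Plates will serve for the antibiotic loci, with PCR spot checks on about 30 strains. Record plate, molecular and final calls separately, retest discrepancies from single colonies, and fit only the final calls.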